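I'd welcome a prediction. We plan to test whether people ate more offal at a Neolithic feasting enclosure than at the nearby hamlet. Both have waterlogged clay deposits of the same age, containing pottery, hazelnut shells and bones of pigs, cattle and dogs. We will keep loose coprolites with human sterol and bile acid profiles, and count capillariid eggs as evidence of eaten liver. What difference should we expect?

Unequal egg survival is the obvious objection, but matching ages and burial conditions largely answer it.

I am more interested in your having just one criterion for entry to the dataset. When an unrecognised group also meets such a criterion, its behaviour is attributed to the intended group. In the brown fat of cold-exposed mice, for instance, a standard macrophage marker also picks out dendritic cells, and these probably supply most of what looks like macrophage division.

Your extra group could be dogs. Coprolites that are human by their lipids can contain abundant dog DNA, perhaps because dogs ate leftovers or human faeces. A few animals fed on butchery waste could supply many of your eggs. Expect any error to exaggerate human offal eating, and to favour the enclosure if dogs scavenged more there. The evidence is too sparse to say by how much.

A clean lipid profile therefore leaves the producer open. Check host DNA at both sites, starting with specimens containing eggs or bone but including the unremarkable ones. Shotgun sequence an extract of about 0.25 g of interior to 2–4 million reads, report dog and human counts beside those of blanks and sediment, and confirm ancient damage. List dog-dominated specimens separately as possibly canine, and compare the sites using only those that both lipids and DNA identify as human.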